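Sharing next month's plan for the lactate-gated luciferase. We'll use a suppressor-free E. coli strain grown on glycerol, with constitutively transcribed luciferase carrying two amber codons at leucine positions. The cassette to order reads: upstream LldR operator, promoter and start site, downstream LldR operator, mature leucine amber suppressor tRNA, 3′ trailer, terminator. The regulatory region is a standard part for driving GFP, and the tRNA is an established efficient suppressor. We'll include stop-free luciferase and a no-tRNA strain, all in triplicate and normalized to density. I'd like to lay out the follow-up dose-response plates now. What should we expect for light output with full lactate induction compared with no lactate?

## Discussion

The natural expectation is a substantial increase: lactate relieves LldR repression, suppressor tRNA accumulates, and the two amber codons sharpen the response. Glycerol avoids strong glucose repression, and inserting leucine restores the native protein, so neither poses much difficulty.

A flat response could arise if basal transcription already supplied enough tRNA, though requiring two suppression events works against that. It could also arise if the induced transcript never became functional tRNA. Here the downstream operator lies after the start site, so it is transcribed as a leader attached directly to the mature tRNA sequence. GFP tolerates such a leader, but a tRNA needs RNase P to remove it precisely.

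The LldR operator is an inverted repeat, so its RNA can fold into a hairpin immediately beside the acceptor stem. RNase P handles many leaders, but generally favors unpaired nucleotides just before the cleavage site, and adjacent structure can hinder processing. This cassette provides a 3′ trailer but no natural 5′ flank to separate the two. The suppressor's established efficiency in another context does not settle whether this precursor will mature. The operator is AT rich and imperfectly symmetric, so its hairpin may be modest, which makes failure a substantial risk rather than a certainty.

On balance, the safer expectation is little or no increase with lactate, with induced light near the no-tRNA strain while the stop-free control stays bright. Confidence is moderate. Before ordering, insert a natural tRNA 5′ leader between the operator and the mature sequence, and hold the dose-response layout until a simple comparison of zero and full lactate shows a usable window.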